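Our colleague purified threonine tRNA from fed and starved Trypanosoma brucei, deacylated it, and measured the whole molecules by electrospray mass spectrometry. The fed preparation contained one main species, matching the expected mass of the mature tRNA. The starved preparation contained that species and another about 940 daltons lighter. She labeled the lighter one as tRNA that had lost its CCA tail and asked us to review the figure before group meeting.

Her assignment is reasonable, and she can present it as drawn.

This tRNA does cause trouble on northern blots. On 8% polyacrylamide with 7 M urea, the tailless form from starved cells runs above the intact form, even though it is three nucleotides shorter. Folding that survives the urea may be responsible, although the cause is unproven. Anyone labeling such a doublet has to identify the bands by their 3′ ends, because mobility is only an indirect guide to length.

Her figure, however, comes from a mass spectrometer. The assignment involves no migration through a gel, and folding does not change a molecule's mass. Removing nucleotides must make it lighter, so the order cannot be reversed.

The usual calculation therefore applies. Two cytidine residues contribute about 305 daltons each, and one adenosine residue contributes about 329, giving an expected loss of roughly 939 daltons. That matches her spacing. She should keep the heavier peak labeled as intact and the lighter as tailless, and give the observed and expected differences in the legend.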